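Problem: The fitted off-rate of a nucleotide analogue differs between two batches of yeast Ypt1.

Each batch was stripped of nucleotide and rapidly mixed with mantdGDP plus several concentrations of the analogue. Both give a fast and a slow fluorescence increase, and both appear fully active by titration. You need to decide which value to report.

Run each batch against probe alone for the full acquisition time. Some protein may convert slowly from a non-binding form, which mimics analogue release but escapes titration. This behaviour is inferred for KRas and needs testing for Ypt1.

Compare each control with a numerically fitted one-step binding curve. Where a late increase exceeds the curve's natural tail, add reversible conversion between non-binding and competent protein, initially at equilibrium. Fit that batch's control and competition traces simultaneously, sharing all constants. Report the off-rate once the controls fit and the batches agree.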